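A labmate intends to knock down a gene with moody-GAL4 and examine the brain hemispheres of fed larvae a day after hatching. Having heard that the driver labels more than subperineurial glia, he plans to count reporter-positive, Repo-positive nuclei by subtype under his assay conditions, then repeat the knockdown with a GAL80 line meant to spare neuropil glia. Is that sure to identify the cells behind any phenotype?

The count will show which subtypes are labeled, yes. He should expect most subperineurial glia and almost half of neuropil glia, and in all likelihood the knockdown extends to both. Counting cannot identify which causes a phenotype, however, and the GAL80 cross is a sensible attempt that may or may not separate them. He should recount with GAL80 present to verify that neuropil labeling disappears while subperineurial labeling stays. If the phenotype then persists, it supports a subperineurial role. Until he has that result, he should name both populations in his conclusion.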